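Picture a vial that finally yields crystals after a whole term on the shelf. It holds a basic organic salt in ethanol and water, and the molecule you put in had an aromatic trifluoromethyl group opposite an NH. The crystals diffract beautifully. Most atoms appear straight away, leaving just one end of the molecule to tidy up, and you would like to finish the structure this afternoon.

You will be tempted to say that CF₃ groups spin, and to put in six partial fluorines. Usually that instinct serves you well. But this molecule has spent months with water, and its CF₃ may now be a carboxylic acid. We have little evidence on how common that is, so ask your own sample.

Take the fluorines out and let the difference map speak. Do you see a tripod or a doughnut? That supports CF₃. Do you see a flat fork, with two prongs about 123° apart? That is the shape of carboxyl. Forcing CF₃ onto it adds ten electrons, yet enough restraints can make it look respectable.

Next, go back for the vial. Get accurate negative-ion masses for the liquor, some washed crystals and your starting solid. You are looking for a drop of 23.998 daltons.

If map and crystal mass show conversion, refine two free oxygens, find the proton and balance the charges again, because you have a different compound. If they show fluorine, you have earned your disorder model.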